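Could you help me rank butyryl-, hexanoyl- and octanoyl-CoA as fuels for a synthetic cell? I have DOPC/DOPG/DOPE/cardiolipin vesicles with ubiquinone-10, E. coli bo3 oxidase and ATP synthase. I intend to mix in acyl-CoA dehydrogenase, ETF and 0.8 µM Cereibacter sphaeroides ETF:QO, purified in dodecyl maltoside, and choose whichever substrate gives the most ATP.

Mixing ETF:QO into ready-made vesicles is the usual shortcut, but from about 0.5 µM it impairs ATP synthesis although electrons still flow. In practice acyl-CoA then yields no ATP, leaving you nothing to rank. NDH-2 can be supplied that way at 1 µM, but your enzyme cannot.

Make a new batch by adding ATP synthase, bo3 oxidase and ETF:QO, in that order, to cholate-treated liposomes. Only afterwards remove the detergent on a cold desalting column. These co-reconstituted vesicles do make ATP from acyl-CoA, so pellet them, resuspend and compare your three fuels on aliquots.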